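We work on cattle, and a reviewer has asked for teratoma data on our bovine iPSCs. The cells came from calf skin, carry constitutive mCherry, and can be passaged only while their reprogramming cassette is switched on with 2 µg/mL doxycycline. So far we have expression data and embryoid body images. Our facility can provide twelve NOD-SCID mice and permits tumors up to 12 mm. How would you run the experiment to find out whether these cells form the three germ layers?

The usual first attempt is to give doxycycline for two weeks to get the graft started, then remove it for a month or longer so that tissues can mature. That can make a capable line look negative. Cells that need the cassette in culture may go on needing it in a tumor, and you could lose half the diameter, and most of the tissue, in one week. Your priority is to grow plenty of tissue before a short withdrawal.

The timings below come from very limited experience with pig cells, so check them against your own bovine growth curves.

Leave doxycycline in the cultures right up to collection. Start with 1.5 million cells per mouse, injected subcutaneously without matrix. Put six mice on 2 mg/mL doxycycline water immediately, and follow the other six on plain water for just as long. You may feel nothing for two to four weeks, and perhaps only half the treated mice will develop a mass. Some lines never produce one.

Keep treating each mouse until its tumor is close to 10 mm, provided the animal remains well. Reserve about seven weeks, but make the decision with calipers. At that size, remove the drug and start measuring every day. Take the tumor a week later, or straight away if it shrinks to half its diameter or to 5 mm. Don't hold on in the hope that it will recover.

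Alongside routine histology, stain for βIII-tubulin, smooth muscle actin and SOX17, because immature lineages may lack recognizable structures. Count only signals that overlap with mCherry. If the reviewer wants more mature tissue, try longer withdrawal in extra animals and choose the collection day from their shrinkage curves.

If all three markers appear, write that the cells differentiated into three lineages following transgene-supported growth. The assay cannot show that they are fully reprogrammed.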